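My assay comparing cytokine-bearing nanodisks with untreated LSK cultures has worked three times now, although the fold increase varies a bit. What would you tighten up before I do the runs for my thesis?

The main thing I'd add is an empty nanodisk control. Comparing with untreated cultures shows that the preparation works, but it can't credit the cytokine, because phospholipid/apoA-I disks alone can raise both total and LSK numbers in serum and SCF. Your scaffold or medium may behave differently, so measure the carrier's share. Make empty disks alongside the loaded ones and match them for lipid, scaffold protein, residual detergent and feeding schedule. Then run untreated, empty disks, free cytokine, loaded disks and, if cells allow, free cytokine plus empty disks. That last arm tells you whether attachment matters, since loaded disks could beat free cytokine just by adding the carrier's effect.

Some variation in fold increase is normal with primary cells, and three successes are encouraging. Look at your raw counts, since a small, fluctuating untreated yield often explains a moving ratio. To reduce the spread, reserve single lots of serum and cytokines, keep mouse age, sex and sort gates consistent, and sort directly into wells, perhaps 500 to 1,000 cells each. Randomize positions and fill the outer wells with PBS. Run one dose titration beforehand, including empty disks, so you aren't working on the steep part of the curve.

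For each disk batch, measure cytokine content after the final filtration, check size by native gel or size exclusion, and test for endotoxin. Endotoxin matters particularly with bacterially expressed scaffold, as it can stimulate progenitors and raise Sca-1, inflating the LSK gate. Use at least two independent batches across the final runs.

Fix the harvest day and primary endpoint now, ideally absolute live LSK number by counting beads, with total cells alongside. Add CD150, CD48 and EPCR if you can, along with a colony assay. A claim of stem cell expansion would need transplantation, so otherwise describe it as expansion of phenotypic LSK cells.

Treat each independent sort as one replicate, averaging its triplicate wells. Five or six sorts is a sensible starting plan, which you can check against your existing variance. Analyze log counts paired by sort, and report the geometric mean fold change with its confidence interval, using empty over untreated for the carrier and loaded over empty for the cytokine. Keep your first three runs as pilot data.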